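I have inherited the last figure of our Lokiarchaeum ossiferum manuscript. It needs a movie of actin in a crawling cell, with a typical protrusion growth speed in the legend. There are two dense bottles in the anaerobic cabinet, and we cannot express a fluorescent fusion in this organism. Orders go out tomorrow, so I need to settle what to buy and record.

FastAct_X tempts me because it suits rapid turnover in eukaryotes, yet it gives almost no signal in Lokiarchaeum, and neither does SiR-actin. I will order the original, SPY650-FastAct, which labels both bodies and moving protrusions after three hours or more at 1:1,000.

The legend needs a separate recording, since labelled protrusions grow at something like half speed. That factor rests on few observations, so I cannot simply double my answer. I will split one bottle, show actin in the stained half, and quote length change over time from phase-contrast movies of the dye-free half.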